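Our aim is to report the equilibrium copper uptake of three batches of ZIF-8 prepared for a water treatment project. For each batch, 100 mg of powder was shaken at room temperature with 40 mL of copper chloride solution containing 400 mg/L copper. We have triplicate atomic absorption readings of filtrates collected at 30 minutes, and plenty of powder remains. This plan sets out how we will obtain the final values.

Each reading reflects copper captured minus copper already returned to solution. ZIF-8 can capture copper quickly and then release some, probably because binding is weak and the framework collapses. Even with excess sorbent and agreeing triplicates, equilibrium may lie about 20–25% below our 30-minute values. Results are mixed across laboratories, so we will measure any decline ourselves.

We will filter separate vials at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, and at 6 and 24 hours. Uptake is q = (C₀ − Cₜ)V/m, using initial and current concentrations, solution volume and initial powder mass.

Before fitting anything, we will plot concentration against time. A minimum followed by a rise beyond replicate scatter will count as release and disqualify pseudo-second-order fitting, which assumes rising uptake. Equilibrium uptake will come from several successive late points that agree within error, with any peak labelled transient.

Finally, we will compare diffraction patterns before and after exposure, and weigh and digest the residue to balance copper and zinc. If the phase changes, we will attribute the plateau to the transformed solid.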